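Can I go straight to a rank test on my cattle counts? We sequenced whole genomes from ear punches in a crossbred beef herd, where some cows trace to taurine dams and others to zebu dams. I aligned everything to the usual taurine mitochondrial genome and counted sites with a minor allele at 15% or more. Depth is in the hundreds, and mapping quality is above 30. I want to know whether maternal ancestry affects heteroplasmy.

Remap first. A reference from another deep lineage can substantially inflate apparent heteroplasmy even with your depth and filters, so expect the cows with zebu mitochondria to score higher for technical reasons.

Assign each cow's lineage from a coding-region tree, and choose a complete, clean reference near the root of each lineage. Align every cow to both separately with identical settings. If each group looks worse on the other's reference, you have evidence of bias. Count sites, exclude outliers and run your test using only each cow's own-lineage alignment.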